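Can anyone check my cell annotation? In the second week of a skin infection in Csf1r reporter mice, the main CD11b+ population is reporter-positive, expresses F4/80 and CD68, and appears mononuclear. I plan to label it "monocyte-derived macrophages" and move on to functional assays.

That label needs Ly6G/Ly6C staining first. Inflamed mouse skin can accumulate Ly6G+ cells that share all four features and peak after monocytes, yet probably do not descend from them. Neither your markers nor your timing excludes these cells.

Stain with anti-Ly6C and Ly6G clone 1A8, and split the CD11b+ singlets accordingly. Say "predominantly monocytes/macrophages" only if most are Ly6G−, ideally with support from a CX3CR1 reporter. The evidence comes chiefly from one viral model, so let your own stain decide. Until then, use "CD11b+ myeloid cells."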